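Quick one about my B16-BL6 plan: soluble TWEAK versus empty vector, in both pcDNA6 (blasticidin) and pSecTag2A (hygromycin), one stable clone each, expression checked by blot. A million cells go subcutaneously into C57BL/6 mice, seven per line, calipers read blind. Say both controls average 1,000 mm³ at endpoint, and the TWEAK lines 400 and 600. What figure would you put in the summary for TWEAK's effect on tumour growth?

Compare each TWEAK line with its own vector control: 400 against 1,000 is a 60% reduction, and 600 against 1,000 is a 40% reduction.

With stable lines, I'd ask whether integration, selection and cloning could have changed growth by themselves. But your empty-vector lines went through the same steps, so any general cost of the backbone or the antibiotic is already in the baseline. That leaves the luck of picking individual clones, which do vary in B16. For that to explain the result, you would need to have drawn a markedly slow clone twice, independently, both times on the TWEAK side, while two controls with different backbones and drugs landed on the same volume. That's possible, but a TWEAK effect is the much more natural reading, and repeating the comparison in a second vector system is what lets you say so.

The gap between 400 and 600 could easily reflect expression level, clone differences or ordinary scatter with seven mice per group, so I wouldn't interpret it. Just show both values with their error bars.

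For the summary, I'd write: "Soluble TWEAK expression reduced mean endpoint tumour volume by about 50% relative to matched empty-vector controls (60% and 40% in two independently derived clones using different vectors, seven mice per line)."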